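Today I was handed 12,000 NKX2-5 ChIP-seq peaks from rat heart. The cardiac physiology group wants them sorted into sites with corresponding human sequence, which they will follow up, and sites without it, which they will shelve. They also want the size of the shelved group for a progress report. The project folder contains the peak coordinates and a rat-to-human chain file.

I must see a peak fail in two independently built alignments before shelving it. Even permissive liftOver misses whatever its chains omit, and another pipeline can place different peaks despite an equal mapping rate. With assemblies matched, I'll run liftOver at minMatch=0.1 and query Ensembl's mammalian EPO, accepting one base aligned to a human base. Either success keeps the peak. That might halve the shelved list, but the evidence is slim, so I'll count my own rescues and spot-check their flanking gene order.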